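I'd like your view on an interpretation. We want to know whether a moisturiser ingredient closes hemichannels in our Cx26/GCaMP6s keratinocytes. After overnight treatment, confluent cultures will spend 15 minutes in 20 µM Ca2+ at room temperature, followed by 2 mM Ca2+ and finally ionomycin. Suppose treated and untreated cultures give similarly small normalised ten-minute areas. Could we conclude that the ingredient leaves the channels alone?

A negative result here would rest on an indirect signal, much of which may be generated by the cell after the event you care about. If preparation disables that later stage, samples with different activities can look alike because little signal remains to distinguish them.

In your cells, the spike during the first 20 seconds probably reflects entry through hemichannels. Most of the area comes from a later wave, possibly released from internal stores. Your 20 µM incubation can eliminate it in both groups. You might then dismiss a real inhibitor, so similar areas wouldn't justify your conclusion.

The starting Ca2+ must be high enough to keep the wave, even at some cost in channel opening. Use 60 µM for the 15 minutes, keep the 2 mM add-back, and check that untreated cultures show a broad peak at 2–3 minutes. The threshold is poorly mapped, so adjust the concentration if they don't. Include uninduced cells and 100 µM flufenamic acid, and interpret a lack of effect only when both fall well below the untreated response.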